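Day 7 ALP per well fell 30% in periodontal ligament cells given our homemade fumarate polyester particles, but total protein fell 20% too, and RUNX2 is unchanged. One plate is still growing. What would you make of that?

Most of that drop probably reflects fewer cells. ALP per unit protein is 0.70 divided by 0.80, or about 88% of control, and a 12% difference is within the usual scatter of a single experiment. With RUNX2 unchanged, you have little evidence that differentiation is impaired, though no sign of a benefit either.

The protein loss is the part to follow up. If it repeats, I'd consider these causes, in order:

- The particle dose may be slowing growth or causing mild toxicity. Fewer cells with normal LDH release suggests slower growth, while raised LDH points to death. Lower the dose and add particles once the cells are nearly confluent.
- Something may be leaching out, such as solvent or short fumarate esters, which can deplete glutathione. Soak particles in medium for 72 hours, spin them out and test the supernatant on cells. If it reproduces the effect, reprecipitate the polymer and wash the particles more thoroughly.
- Degradation may be acidifying the medium. Check pH straight from the incubator, and feed more often if it is more than about 0.2 units below control.

Look at the remaining plate today for sparse patches, rounded cells and particle clumps, and save medium at the next feed for LDH. If the layer looks healthy, carry it to day 21 for alizarin red, since mineralization will tell you more than another early marker. If you can spare three wells per group, take them at day 14 for ALP and DNA from the same lysate. If cells are detaching, harvest now for those two assays. Run cell-free particle blanks as well, because particles can scatter light and hold stain.

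Next time, use the current dose, a third and a tenth, alongside size-matched PLGA, ideally in three donors. Normal ALP per DNA and normal mineral would mean you can carry on. I'd only change the polymer if both stay low at a dose that leaves cell number intact.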